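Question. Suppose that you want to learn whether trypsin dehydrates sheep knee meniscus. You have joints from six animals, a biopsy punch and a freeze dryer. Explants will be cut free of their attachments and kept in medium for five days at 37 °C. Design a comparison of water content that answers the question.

Model answer. Any cultured control will spend days in unfamiliar surroundings, and when a reference changes, an unchanged sample appears to move the opposite way. Thus a constant urinary signal seems to rise when divided by an osmolality that drinking has lowered.

Here untreated explants might absorb medium, making trypsin look dehydrating. In bovine discs, control outer annulus can swell while papain-treated tissue remains near its fresh hydration. Findings differ among laboratories, and for meniscus this is only a suspicion to test.

Randomize site-matched explants from each sheep to day 0, vehicle and trypsin. Standardize rinsing, and sample day 0 before culture. Weigh immediately, dry to constant mass, and calculate water as 100 × (wet − dry)/wet. Compare all three groups, accounting for animal. Vehicle above day 0 shows swelling, trypsin below day 0 supports dehydration, and if both occur, both must be reported.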